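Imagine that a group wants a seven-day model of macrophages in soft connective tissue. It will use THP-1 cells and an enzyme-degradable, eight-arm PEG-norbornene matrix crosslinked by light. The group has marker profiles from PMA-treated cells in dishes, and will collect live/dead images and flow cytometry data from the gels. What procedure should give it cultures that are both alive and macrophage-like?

A live macrophage in the final image has passed through one of two histories. If differentiated first, it survived PMA, detachment, curing as a macrophage and culture. If embedded first, it survived curing as a monocyte, PMA and culture. Overall survival is the product of the fractions surviving each stage.

These products contain different terms, so one cannot stand in for the other. With THP-1 in this kind of gel, the first history can leave few live cells, while the second gives high viability for a week along with macrophage markers. Detachment or curing radicals may be responsible. The choice doesn't require knowing which, since embedding first spares macrophages both.

The procedure follows from that choice.

1. Prepare precursor with eight-arm PEG at 7 mM norbornene groups, degradable linker at 5 mM thiols, 2 mM laminin-derived adhesion peptide, 2 mM LAP and 5 million monocytes/mL.
2. Illuminate at 365 nm and 10 mW/cm² for 2 minutes.
3. Culture each gel for 72 hours in 500 µL of RPMI culture medium containing 200 nM PMA, omitting PMA from controls. Wash twice before any stimulation.
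4. Measure survival by live/dead staining on days 1, 3 and 7.
5. Since survival does not prove differentiation, dissolve four gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes. Spin at 150 × g for 5 minutes, then measure CD11b and CD68 by flow cytometry beside untreated and dish-differentiated cells.

The survival fractions differ between labs, so estimate your own using about three gels per history, with readings before casting and on days 1 and 3. Replate some harvested macrophages as well. Death there points to the harvest or PMA treatment, while failure of both histories calls for work on the gel and cure.

As this model allows either order, build it from monocytes and differentiate them in place.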